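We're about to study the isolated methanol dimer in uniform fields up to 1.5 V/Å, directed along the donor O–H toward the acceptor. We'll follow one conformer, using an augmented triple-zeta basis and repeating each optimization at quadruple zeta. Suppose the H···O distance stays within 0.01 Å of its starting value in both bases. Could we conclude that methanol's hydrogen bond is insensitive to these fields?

Most referees would ask about basis set error, but agreement between your two bases would largely answer them.

The weaker link is inferring that a whole interaction is unchanged because one coordinate is. When a perturbation rearranges charge throughout a system, the resting separation can survive while the cost of breaking it up changes substantially.

Water and hydrogen fluoride dimers behave this way, gaining binding energy above about 0.5 V/Å while their contacts plateau. Methanol has a similarly polarizable donor bond, so I suspect your conclusion would miss real strengthening. That is only a suspicion, since the evidence covers a few small dimers and doesn't establish methanol's onset.

You could conclude that the distance is insensitive. To speak about strength, compute the binding energy against monomers exposed to the same field. Optimize methanol with its dipole aligned at each step, and subtract the dimer energy from twice the monomer's, using extrapolated CCSD(T) if affordable. Follow the donor O–H frequency too, with free methanol as a control. Rising binding with a growing red shift would show strengthening. A red shift alone wouldn't, since water gives one near 0.5 V/Å without binding more tightly. Call the strength insensitive only if the binding energy stays flat.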